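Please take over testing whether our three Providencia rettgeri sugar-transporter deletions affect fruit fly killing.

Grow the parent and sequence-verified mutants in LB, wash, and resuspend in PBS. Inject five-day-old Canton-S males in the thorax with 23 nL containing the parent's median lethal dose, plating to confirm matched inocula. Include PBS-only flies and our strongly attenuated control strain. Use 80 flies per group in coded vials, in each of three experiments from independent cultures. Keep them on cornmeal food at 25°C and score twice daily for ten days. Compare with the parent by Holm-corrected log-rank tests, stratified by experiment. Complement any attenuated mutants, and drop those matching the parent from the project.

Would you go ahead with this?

Since mutants that match the parent will be dropped, I looked mainly for ways this assay could hide a real effect.

An overwhelming dose could do that, as happens with pathogens that kill nearly every fly from a few cells. However, P. rettgeri is a moderately virulent natural pathogen of flies, and the parent's median lethal dose leaves room for mortality to move either way. Plating checks the inocula, PBS flies reveal deaths from injury, and the attenuated strain shows whether reduced killing is detectable. Ten days should comfortably cover the acute phase. Survivors may remain infected, but your question concerns killing rather than clearance.

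Growth in LB could leave the transporters uninduced at injection, but the bacteria must multiply in the fly before killing it, giving them time to adapt to its sugars. Injection bypasses the gut, which limits the conclusion to systemic infection without undermining it. Another transporter might compensate for a deleted one, but that would still be a valid answer about whether the deletion affects killing.

Log-rank tests lose sensitivity when survival curves cross, although there is no particular reason to expect that here. With 240 flies per strain and about half the parent group dying, my rough estimate is that you could reliably detect a mortality difference of 15 percentage points. Subtler effects could slip through, which is reasonable when choosing mutants to pursue. Complementation covers the opposite risk, that attenuation comes from polarity or a secondary mutation.

I would go ahead as planned. I am fairly confident that the assay suits this host and pathogen, and that the risk of discarding a mutant with a substantial effect is low.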